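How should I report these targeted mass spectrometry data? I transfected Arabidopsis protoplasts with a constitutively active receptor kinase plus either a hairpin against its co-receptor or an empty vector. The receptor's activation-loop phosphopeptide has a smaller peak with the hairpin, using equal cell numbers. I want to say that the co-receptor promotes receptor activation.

Divide the phosphopeptide signal by the signal from receptor peptides that carry no modification sites, and compare those reference peptides across treatments too. Knocking down a co-receptor can deplete the receptor itself, even where a kinase-dead mutation makes it accumulate. Your peak could therefore shrink with no change in activation, and equal cell numbers would not correct that.

Then replace the hairpin with a dominant-negative co-receptor, alongside wild-type and empty-vector controls. Adjust DNA amounts until receptor levels agree. Less phosphopeptide per receptor with the variant than with wild type would support your claim.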